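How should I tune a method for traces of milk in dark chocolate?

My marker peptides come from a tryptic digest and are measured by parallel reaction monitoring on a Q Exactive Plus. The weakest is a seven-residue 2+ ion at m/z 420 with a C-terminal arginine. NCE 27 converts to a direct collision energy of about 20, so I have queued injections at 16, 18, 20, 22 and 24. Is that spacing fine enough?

The spacing is fine, but the whole queue is probably too high. Short, doubly charged peptides ending in arginine usually give their largest fragment signal at a direct collision energy (CE) of 10-12 in this mass region, roughly half your converted value. The likely explanation is that a mobile proton makes them fragile, and harder collisions break up the ions you want to count.

Rewrite the queue as 10, 12, 14 and onward, stopping after an unmistakable drop. Graph the peak areas of the top ten or so fragments, along with their total. You may never see a rise. Because the Q Exactive Plus stops at 10, a winner there should be recorded as a maximum at the instrument limit, with the true optimum possibly lower.

Next, inspect a chocolate digest, where the biggest fragment may overlap with background. Quantify on a clean one, at the CE that suits that ion while leaving the qualifiers measurable. Evidence for this range is limited to a single instrument, so confirm your choice against NCE 27 with three injections each.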